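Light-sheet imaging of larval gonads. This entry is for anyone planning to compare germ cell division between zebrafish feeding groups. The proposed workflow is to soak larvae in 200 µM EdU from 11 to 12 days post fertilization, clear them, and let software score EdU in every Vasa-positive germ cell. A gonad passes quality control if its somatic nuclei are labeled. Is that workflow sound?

It could report growing germ cell populations as resting, because EdU immersion can label soma yet miss multiplying germ cells.

1. Test EdU on wild types first, because results differ between labs.
2. Count germ cells in untreated siblings at days 10 and 12, since rising numbers establish that they are multiplying.
3. Keep EdU if germ cells label reliably, since that is the control you need.
4. If only soma labels while numbers rise, compare unexposed, age-matched groups by counts and phospho-histone H3 staining, which reveals proliferation that EdU misses.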